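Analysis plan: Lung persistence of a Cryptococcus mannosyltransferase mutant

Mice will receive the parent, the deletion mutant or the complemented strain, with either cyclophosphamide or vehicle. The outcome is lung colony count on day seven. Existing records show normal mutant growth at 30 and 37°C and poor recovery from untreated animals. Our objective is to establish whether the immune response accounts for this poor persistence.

The deficit in each arm will be mean log10 parent burden minus mean log10 mutant burden. A smaller deficit under treatment will not alone establish immune control. Healthy mice approach 38°C at night, and cyclophosphamide can lower their temperature by about 1°C, potentially relieving a growth defect.

We will therefore first assay all strains at 30, 36, 37, 38 and 39°C, verified to ±0.2°C, in liquid and on agar. Mutant-to-parent growth rate ratios will come from three independent runs. Any decline will be mapped in half degrees and checked for complementation.

Telemetry will cover both light phases and dark phases from baseline onward. If the ratio is lower at vehicle temperatures than at treated temperatures, we will add a treated arm warmed to match controls. Return of the deficit will support a thermal cause. Continued rescue will support immunity or another drug effect.

Because thermal rescue has little direct evidence behind it, we will regard it as unlikely if relative growth and viability are constant across the recorded range.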